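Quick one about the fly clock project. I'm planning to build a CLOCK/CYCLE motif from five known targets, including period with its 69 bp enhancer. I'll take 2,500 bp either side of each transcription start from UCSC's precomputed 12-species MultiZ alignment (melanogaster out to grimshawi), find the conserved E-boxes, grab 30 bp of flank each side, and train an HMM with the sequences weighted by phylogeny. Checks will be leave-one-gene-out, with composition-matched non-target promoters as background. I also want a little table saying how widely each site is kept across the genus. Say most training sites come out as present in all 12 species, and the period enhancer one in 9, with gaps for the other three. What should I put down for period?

Let's start with what a gap means. MultiZ has placed no sequence from that species opposite the melanogaster site. That could be a deletion, but it could also be a hole in a draft assembly or a failure to align. Across this genus, a short enhancer can survive while its surroundings diverge or rearrange enough to leave the aligner without an anchor.

Which should we expect here? This is a functional element in a core clock gene, and comparable sites are kept in all twelve species. Unless our three species form a clade, real absence would also need multiple losses. Missing or unaligned sequence is likelier, and just one such case makes our count wrong. Leave-one-gene-out and background promoters won't tell us, because they test the motif model and never revisit the missing sequence.

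So we go to each of those three genomes directly, locate period through its protein sequence, and search the upstream region and first intron with the 69 bp enhancer from the nearest relative that has it. We look for the E-box with matching flanks, since CACGTG alone turns up every few kilobases by chance. If we hit Ns or a contig end, we try raw reads or a newer assembly.

For now, we write "present in at least 9 of 12; three unresolved owing to alignment gaps". It is probably kept in all twelve, so we shouldn't rank it as less conserved. We add any recovered sites to the table and training set, and record a loss only where continuous sequence across the locus lacks the element.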